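A neurobiologist might assume that a protein fragment useful for one day will serve for three. Yet a fragment that dislodges the scaffold AKAP9 from the Golgi reduces sensory neuron survival over longer recordings, possibly by accumulating. Dying cells then count as failures of axon regrowth.

Likewise, recovering heme from yeast with the customary 40% pyridine exaggerates how much they have reduced, probably because injured cells leak reductants. In both cases, too much treatment harms the preparation, and the harm enters the measurement.

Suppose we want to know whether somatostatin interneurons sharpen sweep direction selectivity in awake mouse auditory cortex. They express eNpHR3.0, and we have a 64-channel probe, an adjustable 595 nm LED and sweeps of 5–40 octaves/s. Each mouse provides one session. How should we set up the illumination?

Here too, the intervention acts on something that the measurement needs in working order, so an excess may leave us studying damage. Light is the dose, and the vulnerable support is a network stabilized by inhibition. Strong silencing can abolish sound responses and leave activity irreversibly bursty, even during calibration.

Unlike the earlier errors, this one probably shrinks the effect, because somatostatin cells appear to act on the very activity that is disrupted. The risk is unquantified and laboratories' results differ, so check your own cortex, by its firing rather than by cell survival.

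Record spontaneous activity and sound responses before any illumination. Give brief pulses in silence, starting dim, and keep the first intensity that clearly raises spontaneous firing, accepting increases of 25–100%. About 1–3 mW/mm² may suffice, but titrate each mouse. Compare light-off rates, burstiness and responses with the original record after calibration and at the end.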